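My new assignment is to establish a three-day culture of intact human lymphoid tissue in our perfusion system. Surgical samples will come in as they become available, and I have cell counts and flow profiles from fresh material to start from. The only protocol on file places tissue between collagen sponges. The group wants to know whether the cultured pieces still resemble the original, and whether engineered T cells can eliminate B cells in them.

Cell counts from perfused lymphoid tissue reflect what stayed in place as well as what survived. Lymphocytes slip out readily, probably because little anchors them, and sponges give both poor retention and poorer viability. So my main decision is to use 0.5% agarose instead.

I'll surround four 3 mm cubes with 300 µL at 40 °C, wait for gelling, and mount the block in 10 mL of medium. I still want perfusion, which means 3 mL each way at 1 mL/min, stopping five seconds between strokes.

My instinct says the gel would shut T cells out. In practice, a few CAR T cells get in and cause measurable B cell loss. I'll therefore add labeled cells to the medium on day one, at total tissue cells times B cell fraction, with an untransduced control alongside.

On day three I'll use half the pieces for Annexin V/DAPI cytometry and half to verify entry in sections. The approach rests on little evidence, so I'll count escaped cells too, and divide viability and subset frequencies by each donor's fresh values.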